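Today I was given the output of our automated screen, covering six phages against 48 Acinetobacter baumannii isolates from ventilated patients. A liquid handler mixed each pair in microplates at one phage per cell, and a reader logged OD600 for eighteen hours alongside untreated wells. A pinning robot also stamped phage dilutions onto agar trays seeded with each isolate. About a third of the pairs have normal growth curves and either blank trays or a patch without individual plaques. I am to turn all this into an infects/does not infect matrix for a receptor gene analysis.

It is tempting to enter zero wherever both instruments look negative, but neither has measured whether new phage appeared in broth. A phage can fail to plaque on an A. baumannii strain and still multiply on it in liquid. It can also multiply without lowering the culture's density. Both readouts can thus miss the same host, and false zeros would blur the gene associations.

Pairs with discrete plaques are settled. For the others I need to count progeny, and the essential ingredient is a separate indicator strain on which each phage plaques well. I will search the tray images for one, then try capsule-deficient mutants if necessary. Without an indicator, I must leave the pair as unknown.

I will set up three tubes per pair, each with 6 ml LB, a 1:100 inoculum of overnight culture and about 10^4 PFU/ml of phage, shaken at 37°C. Alongside go a known host, a cell-free phage tube for carryover, and each isolate alone in case it releases prophages or inhibitors. The cultures will run for three days with daily 1:100 transfers. Before each transfer and at the finish, I will filter a sample and titre it on the indicator.

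The small dose makes the answer readable. After two transfers, leftover input is at most 10^4/100^2, or 1 PFU/ml, far below the 200 PFU/ml limit of a 5 µl spot. Phage that remains detectable and well above carryover, with clean controls, means "replicates in liquid". Phage that disappears here but flourishes on the known host means "no infection detected". A late rise, or a rise in just one tube, could be a mutant, so I will redo those from the original stock.

I will deliver separate agar and liquid matrices. The reader data become a third table describing suppression, once I have checked for aggregates and cut the curves before clumping, at around ten hours.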